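How often do I blame a material for its preparation? Today's reading concerned artificial membranes formed across oiled holes. Pure lipid tolerates silicone oil in the pretreatment, but a lipid-polymer blend can leak, possibly because residual oil spoils the seal. Hexadecane alone suits both. An inherited step can thus make a sound alternative look inferior.

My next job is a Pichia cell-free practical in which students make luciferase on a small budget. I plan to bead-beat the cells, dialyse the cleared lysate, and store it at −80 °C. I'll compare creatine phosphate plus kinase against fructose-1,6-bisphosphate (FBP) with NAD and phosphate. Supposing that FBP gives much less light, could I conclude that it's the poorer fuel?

I too have an inherited step upstream of two unlike candidates, and it needn't cost them equally. Dialysis is my silicone oil, and FBP my blend, though the chemistry is unrelated. Glycolysis probably loses necessary small molecules through the tubing, while the creatine system stands alone. I could conclude only that FBP is poorer in dialysed lysate. Anything broader might commit us to buying kinase needlessly.

My supplements offer little reassurance, since NAD and phosphate don't appear to make up for desalting. Before rejecting FBP, I must remake the lysate without dialysis or gel filtration. Evidence is sparse, but in Pichia that can make FBP the winner by roughly twofold. I'll compare both fuels in both preparations at 20 mM with 35% lysate, and test crude reactions with and without 0.33 mM NAD, because it can lower their yield.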